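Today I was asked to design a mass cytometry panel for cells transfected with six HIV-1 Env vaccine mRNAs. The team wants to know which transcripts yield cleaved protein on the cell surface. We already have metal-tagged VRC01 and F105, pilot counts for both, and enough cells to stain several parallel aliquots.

Metal tags won't overcome a shielded CD4 binding site. An abundant, cleaved Env can barely stain with VRC01 despite being neutralized by it, so I can't fail anything on VRC01/F105 alone. I'll tag 2G12 and PGT121 to measure expression. Using mock-subtracted counts, I'll calculate PGT151 per marker and, separately, F105, b6 and 39F per marker. Cleaved and uncleaved controls will calibrate those values against the same marker. Any transcript giving ample PGT151 and little non-neutralizing binding goes forward for a confirmatory surface Env blot, whatever its VRC01 count.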